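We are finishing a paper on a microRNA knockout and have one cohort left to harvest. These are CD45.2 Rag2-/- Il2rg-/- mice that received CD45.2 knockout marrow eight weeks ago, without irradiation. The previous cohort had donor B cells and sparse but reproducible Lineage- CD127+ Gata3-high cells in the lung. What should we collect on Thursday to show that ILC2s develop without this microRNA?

Take lungs from untransplanted hosts too, plus wild-type recipients if available, and stain everything for ST2 and CD25. Your sparse population could be native to the recipients, which sometimes retain immature Gata3-high ILC-like cells lacking both markers. B cells prove engraftment but cannot identify that population's source. Not all labs find such cells, so let your untransplanted mice establish the baseline. Claim development only if ST2+ CD25+ cells within your existing gate clearly outnumber that baseline, which should be near zero. Otherwise, their origin stays uncertain until you genotype sorted cells.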